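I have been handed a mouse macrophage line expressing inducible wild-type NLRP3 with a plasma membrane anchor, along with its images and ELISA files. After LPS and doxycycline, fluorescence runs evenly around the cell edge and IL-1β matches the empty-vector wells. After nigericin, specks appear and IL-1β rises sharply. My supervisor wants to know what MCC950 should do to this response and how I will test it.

The usual first move is to titrate MCC950 and expect strong inhibition. Does the anchor give me any reason to expect otherwise? Fusions can become resistant when the added domain clusters NLRP3 and makes it signal without a trigger, probably by loosening the closed NACHT conformation that the drug holds. That would show up as puncta and IL-1β release after priming and induction alone. This line has an even rim and background cytokine until it gets nigericin. The anchor has moved the protein without switching it on, so the ordinary expectation stands.

I will prime and induce as before, add vehicle or 0.1, 1 or 10 µM MCC950 ahead of nigericin, and measure IL-1β in the supernatant. Unanchored wild-type NLRP3 will go on the same plate to show that the drug is working, and wells without nigericin will show the baseline. For each line, I will calculate 100 × treated/vehicle. I will tell my supervisor to expect release to fall close to background at the upper doses. This routine titration is enough to answer the question.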